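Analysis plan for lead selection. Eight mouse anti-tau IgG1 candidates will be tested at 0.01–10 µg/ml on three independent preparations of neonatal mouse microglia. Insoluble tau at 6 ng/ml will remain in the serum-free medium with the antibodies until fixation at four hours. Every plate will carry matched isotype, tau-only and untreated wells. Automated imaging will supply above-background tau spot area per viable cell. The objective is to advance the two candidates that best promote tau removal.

The primary score will be net lowering, 1 − S(candidate)/S(isotype), where S is spot area per viable cell. We will calculate it within preparations and favour consistently high scores across doses. Ranking by brightness could reverse the order, because Fcγ receptor engagement speeds degradation, whereas complexes entering without it accumulate. Effective candidates may roughly halve staining. Because supporting evidence is limited, and masking or blocked entry also dims cells, advancement will require a rebound with an effectorless variant or anti-CD16/CD32. That rebound may reach about twice control and will not count as improved uptake.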